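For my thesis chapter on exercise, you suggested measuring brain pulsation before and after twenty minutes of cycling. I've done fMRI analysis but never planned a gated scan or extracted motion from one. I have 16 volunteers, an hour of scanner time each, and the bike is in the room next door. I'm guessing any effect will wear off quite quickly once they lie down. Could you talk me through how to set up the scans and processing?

I'd use a short gated cine, repeated through recovery so you can see the effect fade. Pilot it on two people first.

1. Ask your radiographer for a retrospectively gated midsagittal balanced SSFP cine, with roughly 1.2 mm pixels, a 5 mm slice and 25 phases, lasting about a minute. Use ECG if reliable, otherwise a finger pulse throughout. Keep resolution identical before and after cycling, even if you're short of time, since coarser voxels may inflate optical flow estimates and mimic an exercise effect.
2. Allow 15 minutes for setup, rest, a structural scan and two baseline cines, which give you repeatability.
3. Have them cycle for 20 minutes at about 60% of heart rate reserve, with MR-compatible electrodes left on.
4. Rehearse the transfer, then run a quick localiser with automatic alignment. Aim to scan at 4, 7, 10 and 15 minutes, recording actual times, heart rate and blood pressure. Reset the gating window each time, as falling heart rate causes rejected beats.
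5. Estimate displacement from unamplified images with subpixel registration or phase-based optical flow. Skip fMRI-style realignment between frames, which can remove your signal.
6. Extract peak-to-peak pons displacement, expecting roughly 0.1 to 0.2 mm. Make baseline versus first recovery scan your primary paired comparison.

If your site already runs DENSE, choose that, since it measures displacement directly. Standardise caffeine, and have a few volunteers return for seated rest instead of cycling, if time allows, to check the effect of getting up.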